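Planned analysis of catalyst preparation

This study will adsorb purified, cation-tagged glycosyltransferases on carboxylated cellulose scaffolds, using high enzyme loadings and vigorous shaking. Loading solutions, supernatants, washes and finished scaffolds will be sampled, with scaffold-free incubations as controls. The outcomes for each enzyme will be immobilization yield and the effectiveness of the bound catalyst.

We will measure total protein and activity before loading (P₀, A₀) and in supernatant plus washes (P₁, A₁). Under such conditions, activity depletion gives about double the yield and half the effectiveness that protein depletion gives, and stable scaffold-free controls cannot rule this out.

Protein yield will be 1 − P₁/P₀, and activity yield will be 1 − A₁/A₀. Effectiveness, declared as protein-based, will be total scaffold activity divided by [(P₀ − P₁) × A₀/P₀]. Wherever dissolved activity per milligram falls, we will present both yields and designate the activity yield as apparent.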